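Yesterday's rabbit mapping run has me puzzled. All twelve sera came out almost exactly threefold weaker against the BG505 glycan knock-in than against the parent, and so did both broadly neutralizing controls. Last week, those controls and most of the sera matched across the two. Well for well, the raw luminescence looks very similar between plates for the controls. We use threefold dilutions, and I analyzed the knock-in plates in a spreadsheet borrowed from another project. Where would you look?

Look at the dilution series in the borrowed spreadsheet. A uniform threefold shift is exactly one dilution step, and matching raw luminescence should give matching control titers.

Check the starting dilution first (1:20 entered for an actual 1:60 would do it), along with the controls' starting concentrations. Then see whether the pasted data or formulas are offset by one row or column, which would shift sera and controls together.

The quickest test is to paste yesterday's parent readings into the borrowed sheet. If they come out threefold weaker too, reanalyze the knock-in plates in your usual template, with no rerun needed. If not, check the knock-in plates' virus-only and cell-only wells and their cell references. Afterward, compare with last week, especially for the few sera that differed then.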